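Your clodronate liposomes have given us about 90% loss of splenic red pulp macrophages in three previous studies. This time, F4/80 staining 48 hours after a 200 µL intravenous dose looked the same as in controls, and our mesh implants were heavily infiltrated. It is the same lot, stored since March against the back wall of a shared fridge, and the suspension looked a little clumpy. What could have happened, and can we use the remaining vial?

Most likely the liposomes froze against the back wall of the fridge, and I wouldn't use the remaining vial. Freezing disrupts the membranes, causing clumping and leakage. Free clodronate is cleared quickly and barely enters macrophages, which would explain the unchanged spleen. Vortexing, sonicating or filtering won't put the drug back inside, and aggregates can embolise after intravenous injection.

Age or contamination is the next possibility, particularly if the vial has been entered repeatedly since March, so check the expiry date. Either also calls for replacement. Ordinary settling is harmless, but should disappear with gentle inversion, leaving a uniformly milky suspension.

Failed delivery is less likely if every mouse was affected. Missed tail veins or settling in the syringe usually give a mixture of depleted and undepleted animals. Mesh infiltration alone tells you little, since newly recruited monocytes can populate an implant even after good splenic depletion.

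The quickest checks are to leave a temperature logger where the vial sat for several days, and to restain a previously depleted spleen alongside the new ones. Readings below zero support freezing, although normal readings can't exclude an earlier episode. If the old spleen still looks depleted, your staining is sound.

Store fresh stock at 4 to 8 °C in a box on a middle shelf, away from the walls, and replace any control liposomes kept beside the old vial. Let it reach room temperature and invert gently before loading each syringe. Before implanting again, give three mice 10 µL per gram intravenously and compare their spleens with controls at 48 hours. Once you see your usual depletion, proceed, repeating doses about every four to five days if you need it sustained. If fresh stock also fails, have someone check the injections.

Treat the current cohort as a failed depletion, which can't tell you whether the mesh response needs macrophages. Please send us the lot number and a photograph of the vial so we can look into it.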